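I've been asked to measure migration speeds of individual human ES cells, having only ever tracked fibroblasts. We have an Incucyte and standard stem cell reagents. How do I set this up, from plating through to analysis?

I'd track sparse cells on laminin-521, because it lets single hESCs survive and migrate without ROCK inhibitor. That's the main difference from fibroblasts: isolated hESCs tend to die, and Y-27632, the usual rescue, itself changes their motility.

Coat a 96-well ImageLock plate, or an ordinary 24-well plate, with 10 µg/ml laminin-521 for two hours at 37°C. Dissociate a healthy, subconfluent culture with Accutase, strain, and seed in your usual medium at 2,000, 4,000 and 8,000 cells/cm² for the first run, with at least three wells each. If you only have Matrigel or Geltrex, or survival is poor, use 10 µM Y-27632 throughout in every condition and report the speeds as measured under ROCK inhibition. Washing it out just before imaging gives you cells that change during the movie.

Allow three to four hours for attachment, then gently change the medium to remove debris. Let the plate warm in the Incucyte for 30 minutes so condensation clears. Image in phase at 10x every 10 minutes for 12 to 16 hours, taking two to four fields per well. Check that the scan fits the interval and that nobody else's plates will interrupt it.

Export the images as TIFF stacks, set the pixel size and interval in Fiji, and correct any frame jitter, which otherwise inflates speed. Track with TrackMate, using Cellpose for segmentation, or manually for a pilot. Nuclear Hoechst is best avoided because it's toxic over long recordings. End tracks at division or contact, since hESCs tend to stick together when they meet, and exclude dying cells and tracks shorter than about three hours.

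Report mean speed, persistence and mean squared displacement for 50 or more cells per condition, using three independent platings as your replicates. Keep the frame interval identical, since it affects apparent speed. Finally, fix the plate and stain for OCT4 to confirm that the cells you tracked were undifferentiated.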